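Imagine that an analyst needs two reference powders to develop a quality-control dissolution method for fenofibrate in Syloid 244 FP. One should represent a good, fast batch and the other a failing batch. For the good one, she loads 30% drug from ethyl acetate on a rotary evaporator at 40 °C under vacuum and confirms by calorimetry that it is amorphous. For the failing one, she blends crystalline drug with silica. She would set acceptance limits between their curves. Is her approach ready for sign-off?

It is not ready, because the powder meant to represent a good batch is made by the slower-releasing process. At this loading in Syloid, fenofibrate evaporated at 40 °C under vacuum typically trails atmospherically boiled material by around 25 percentage points over two hours. Limits anchored to it would be too lenient, and could pass the very batches that the method ought to catch. Calorimetry offers no protection, as slow release is quite compatible with a nearly amorphous solid.

She should remake the fast reference. Add 5.6 g silica to a solution of 2.4 g fenofibrate in 100 mL ethyl acetate. Drive off the solvent at 77 °C and 50 rpm with the evaporator vented, allowing up to half an hour for all visible liquid to disappear. Only afterwards should she lower the pressure to below 10 mbar, for 30 minutes of drying. Ethyl acetate is the right solvent for a reference that will be kept, since powder boiled from acetone loses release on storage.

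Her original powder is still useful, relabelled as the slow reference. It has the same composition as the fast one, so it challenges the method in a way that the crystalline blend does not.

She can then characterise the pair in triplicate. Each vessel takes powder equivalent to 150 mg fenofibrate and 900 mL of 0.1 M HCl containing 0.034 M NaCl and 0.01 M sodium dodecyl sulfate, with paddle stirring at 37.5 °C. Sampling should span 5 to 120 minutes, to include any decline after the peak. The fast reference should exceed 80% by ten minutes.

For each candidate method, she should calculate f2 = 50 log10[100/√(1 + D)], with D being the average squared gap in percent released between the two references. She should choose conditions that give f2 below 50, and set limits that pass the boiled powder and reject the vacuum-evaporated one.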